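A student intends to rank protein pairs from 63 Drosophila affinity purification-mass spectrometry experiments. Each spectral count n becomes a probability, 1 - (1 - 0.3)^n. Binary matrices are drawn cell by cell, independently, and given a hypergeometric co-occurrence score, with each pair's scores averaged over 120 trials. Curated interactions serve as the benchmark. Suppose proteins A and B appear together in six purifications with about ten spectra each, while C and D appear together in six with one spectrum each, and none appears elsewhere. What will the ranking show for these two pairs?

The A–B pair will rank well above the C–D pair.

Ten spectra give a detection probability of about 0.97, so A and B are both retained in a given purification about 94% of the time. They will share an average of 5.7 of their six purifications per trial, an overlap that is extremely unlikely by chance among 63 experiments.

One spectrum gives a probability of 0.3. Because cells are drawn independently, C and D are both retained only 9% of the time. They will share about 0.5 purifications per trial, and none at all in roughly 57% of trials.

Could 120 draws leave enough noise to reverse the order? The standard error of each mean overlap is only about 0.05 to 0.06, against a gap of about five. Nearly tied pairs might swap between runs, but these two will not.

Simple presence or absence scoring would have tied the pairs at six shared purifications. Sampling separates them by giving more weight to the better-supported detections of A and B.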